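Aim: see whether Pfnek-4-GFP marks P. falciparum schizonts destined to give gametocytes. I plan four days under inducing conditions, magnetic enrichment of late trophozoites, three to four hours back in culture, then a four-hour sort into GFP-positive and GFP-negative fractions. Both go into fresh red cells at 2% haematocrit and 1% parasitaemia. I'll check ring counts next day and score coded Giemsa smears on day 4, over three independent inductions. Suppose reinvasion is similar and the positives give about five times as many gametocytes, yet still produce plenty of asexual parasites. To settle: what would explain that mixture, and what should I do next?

Could the stress of enrichment and sorting have caused the commitment? Both fractions go through the same magnet, recovery and sort, and they reinvade similarly. Handling might shift the baseline in both, but a fivefold gap would require the positives to respond very differently, which would itself mean GFP marked a predisposed population. The sort also comes late in the cycle, when the fate of most progeny is largely set. Stress is a poor explanation for the difference.

The asexual parasites are unsurprising. Progeny of one schizont tend to share a fate, so the mixture most likely reflects a mixture of schizonts. Some GFP-positive ones may be uncommitted, and any sort carries over some negatives. Asexual progeny also multiply severalfold again by day 4, while gametocytes do not divide, so the smears exaggerate the asexual share of the starting population.

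Gametocytes on day 4 divided by rings on day 1, with both expressed per red cell, will give a better estimate of conversion. Reanalysing the sorted cells will show how much carry-over contributes.

The working conclusion is that Pfnek-4-GFP enriches for sexually committed schizonts, without showing that every positive is committed. Next, check sort purity and compare conversion in dim and bright gates. Then let individual positive schizonts reinvade in a red cell monolayer and stain their progeny for Pfs16, to count how many give sexual, asexual or mixed broods.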